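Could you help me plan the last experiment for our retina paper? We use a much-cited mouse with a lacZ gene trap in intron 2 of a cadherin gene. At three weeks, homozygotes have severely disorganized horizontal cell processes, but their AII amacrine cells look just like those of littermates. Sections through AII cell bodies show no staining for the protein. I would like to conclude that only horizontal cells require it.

Make that experiment a germline deletion. Splicing can bypass a trap, leaving enough cadherin for AII cells even when horizontal cells are devastated. Cross males with an essential early exon floxed to Sox2-Cre females, breed out Cre, and intercross. Verify by western blot that the protein is gone, then compare both cell types across deletion, trap and wild-type mice of the same age and background. Revisit the staining too, imaging entire AII cells at several ages with a tagged allele. Claim selectivity only if they stay normal in the null.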